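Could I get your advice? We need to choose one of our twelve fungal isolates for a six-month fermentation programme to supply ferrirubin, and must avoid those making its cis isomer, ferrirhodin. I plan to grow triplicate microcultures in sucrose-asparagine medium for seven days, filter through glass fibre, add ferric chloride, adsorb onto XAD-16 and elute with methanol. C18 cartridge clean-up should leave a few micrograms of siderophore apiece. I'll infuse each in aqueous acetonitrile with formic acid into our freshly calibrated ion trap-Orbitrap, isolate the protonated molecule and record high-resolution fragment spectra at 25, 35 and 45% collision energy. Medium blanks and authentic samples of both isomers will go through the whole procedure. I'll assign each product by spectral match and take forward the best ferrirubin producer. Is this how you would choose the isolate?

Ferrirubin and ferrirhodin have the same formula and connectivity, differing in double-bond geometry within their three acyl groups. Accurate mass therefore cannot separate them, and the assignment would rest on fragment intensities. I need that geometry to influence fragmentation before it is lost.

An ion trap heats ions through many gentle collisions over milliseconds. Breaking a cyclic peptide clamped around iron takes considerable energy, while protonation of a conjugated acyl group can lower its barrier to rotation. Isomerization may therefore outrun cleavage, leaving nearly identical spectra at all three energies. The cis form might lose a lactone more readily, but I would not rely on it. The standards would expose indistinguishable spectra without providing a way to choose. Even a modest difference would be inadequate for mixtures: if a fragment ratio differed by 20% between isomers, 10% ferrirhodin would shift it by roughly 2%, probably within ordinary variation.

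Is there enough material for another approach? At roughly 1,000 daltons, a few micrograms is a few nanomoles, too little for routine NMR, which would also require removing the iron. However, one nanomole in a 0.1 ml chromatographic peak is about 10 µM. With an extinction coefficient of roughly 3,000 per molar per centimetre near 435 nm, that gives around 0.03 absorbance units, which is readily measurable.

Resin saturation is implausible at these loads, and the processed standards can reveal losses or isomerization during clean-up once the isomers are separated. Medium blanks cover background, though they cannot correct isolate-specific ion suppression during infusion.

I would make one change, replacing infusion with reversed-phase HPLC, using visible absorbance and in-line mass detection under conditions that resolve your two standards. Choose the isolate with the largest ferrirubin peak and no detectable ferrirhodin. I am fairly confident that spectral matching alone carries too great a risk of committing six months to the wrong producer.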